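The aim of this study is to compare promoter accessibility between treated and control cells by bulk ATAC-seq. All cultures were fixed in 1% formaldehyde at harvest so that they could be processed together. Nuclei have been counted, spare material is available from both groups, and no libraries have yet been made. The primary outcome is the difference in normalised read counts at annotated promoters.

We will specify 55 °C for tagmentation. Although the conventional 37 °C is preferable for native nuclei, retaining it after fixation would forfeit about a third of the transcription start site enrichment available at 55 °C. Because generality is uncertain, spare material will first be run at both settings, with enrichment scored as peak aggregate start-site coverage over coverage 2 kb away. Both groups will then share one setting. We accept a small enhancer penalty and will offset increased mitochondrial content by dividing our nuclear read target by the non-mitochondrial fraction.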